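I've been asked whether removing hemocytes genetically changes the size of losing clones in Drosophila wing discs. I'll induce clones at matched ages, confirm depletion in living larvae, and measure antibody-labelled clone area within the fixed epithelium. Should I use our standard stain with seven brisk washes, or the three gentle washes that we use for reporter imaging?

Unequal growth time would be the first objection, but the ages are matched.

Brisk rinsing does make me pause, since it selects for whatever stays attached. Membrane migration assays undercount for a related reason, as cells cross and then fall away.

If I were counting surface hemocytes, I'd titrate: none leaves variable stragglers, three or four gentle 10-minute washes can reveal recruits, which probably cling better, and rough ones can strip both. With labs disagreeing, that job would need my own check.

But my measurement lies inside the fixed epithelium, and depletion is scored before dissection. Hemocytes may well wash off without changing either. I'll use the standard seven washes, which clear unbound antibody, and compare clone areas as usual.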